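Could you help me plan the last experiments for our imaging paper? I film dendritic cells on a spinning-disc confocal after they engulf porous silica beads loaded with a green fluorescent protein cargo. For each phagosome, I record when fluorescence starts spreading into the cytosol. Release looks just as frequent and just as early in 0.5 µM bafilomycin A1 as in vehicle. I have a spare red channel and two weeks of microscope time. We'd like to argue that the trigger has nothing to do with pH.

Spend that time finding out whether the treated phagosomes still acidify. Bafilomycin at your dose can leave a shallow pH drop, and cargo triggered by that drop would give the movies you describe. The evidence is narrow and other groups' findings vary, so your cells must settle it.

First, put pHrodo Red on matching beads and record from uptake to the end of your usual movie. Include untreated, vehicle and bafilomycin wells, keep acquisition settings fixed, and analyse only internalised beads. Check that your cargo does not bleed into the red channel.

Compare each treated phagosome with its own first frames, since a bead that looks dim beside the control may still have brightened. At each time, use the group averages to calculate (bafilomycin − baseline)/(vehicle − baseline). That estimates the remaining response. To quote pH, calibrate with ionophores in buffers of known pH. If this shows complete neutralisation throughout, the worry disappears.

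Otherwise, the key experiment is a second means of neutralisation. Titrate ammonium chloride to the lowest level giving a flat red trace, and include it in every medium change because its effect reverses quickly. Confirm that cytosolic cargo remains equally detectable, then film vehicle, bafilomycin and base side by side.

Also load beads with decreasing cargo, topping up with unlabelled protein, and score cells holding one bead. Event counts could conceal a substantial fall in the amount released.

If release continues under both agents with neutralisation confirmed, you can call acidification dispensable down to your detection limit. If both suppress it on repetition, that supports a requirement. If bafilomycin neutralises partly and only the base stops release, say that mild acidity may contribute, noting that ammonium chloride also swells compartments and changes trafficking.

Until then, write: "Bafilomycin did not detectably reduce release, suggesting that strong acidification is unnecessary. A need for mild acidity remains possible."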